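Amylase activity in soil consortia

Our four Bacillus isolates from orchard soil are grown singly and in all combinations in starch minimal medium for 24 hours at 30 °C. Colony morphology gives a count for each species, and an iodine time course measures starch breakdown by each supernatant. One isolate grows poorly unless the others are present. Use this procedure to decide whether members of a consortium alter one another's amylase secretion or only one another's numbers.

1. Convert the time courses to rates, because fractions of starch degraded do not add. Blend monoculture supernatants and confirm that their rates add after allowing for dilution. Stop if the enzymes act synergistically or destroy one another.

2. Grow every isolate alone, including the vigorous ones, to final densities covering its monoculture and consortium counts. Hold starting starch and harvest time constant. This step matters most, because accumulated amylase can level off with density. Multiplying activity per cell by consortium counts then overpredicts for an isolate that gains cells and underpredicts for one that loses cells but stays on its plateau.

3. Boost the poor grower with graded doses of partners' spent medium, starting around 1:40 to 1:10. Ultrafilter it first and confirm that it is inactive, so that donor enzyme is not counted. A 30 kDa membrane suits amylases above 50 kDa. Different donors must give one common curve, or density alone does not determine output.

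4. Fit V(n) = un/(K + n) for each isolate, where n is final density, u is the plateau and K is the half-saturation density. Compare a proportional fit, since the evidence for saturation covers few species and conditions. Per-cell scaling is appropriate well below K.

5. Add the curves at consortium counts to obtain P, and at monoculture counts to obtain S. Check S against the summed monoculture measurements. Keep that plain sum as a benchmark, because it suffices when all members stay on their plateaus and may predict as well as the curves do.

6. For observed activity O, report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Give both, since they can partly cancel. Calibration error also lands in O − P, so be cautious about claiming regulation, especially in consortia containing the rescued isolate.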